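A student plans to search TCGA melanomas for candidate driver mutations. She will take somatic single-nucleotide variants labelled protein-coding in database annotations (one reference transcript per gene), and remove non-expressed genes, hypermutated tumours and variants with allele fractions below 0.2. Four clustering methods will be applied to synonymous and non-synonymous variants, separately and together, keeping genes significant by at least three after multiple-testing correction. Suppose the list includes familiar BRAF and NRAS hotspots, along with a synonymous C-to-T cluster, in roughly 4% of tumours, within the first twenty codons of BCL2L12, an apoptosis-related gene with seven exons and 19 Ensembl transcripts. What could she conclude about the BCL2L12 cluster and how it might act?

Clustering methods detect positions mutated more often than a background model predicts, which can reflect either selection or unusual mutability. The label "synonymous" depends on the chosen transcript, and a gene-level expression filter does not show that the mutated base is transcribed.

That matters for a cluster so near the start of a gene with 19 transcripts. If melanomas use a downstream start site, these apparent codons lie in the promoter or untranslated leader. BCL2L12 also sits head-to-head with IRF3, so a regulatory effect could involve either gene. Moreover, ultraviolet light produces recurrent C-to-T changes at active promoters, especially ETS binding sites, without any selection. All four methods could share that error, and recovering BRAF and NRAS does not exclude it.

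She can conclude only that the site is recurrently mutated. Before proposing effects on translation, splicing or apoptosis, she should check tumour RNA-seq coverage and start sites, reannotate against the expressed isoform, inspect the sequence context, and compare both genes' expression by mutation status. It may well be a promoter mutation, and possibly a passenger.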